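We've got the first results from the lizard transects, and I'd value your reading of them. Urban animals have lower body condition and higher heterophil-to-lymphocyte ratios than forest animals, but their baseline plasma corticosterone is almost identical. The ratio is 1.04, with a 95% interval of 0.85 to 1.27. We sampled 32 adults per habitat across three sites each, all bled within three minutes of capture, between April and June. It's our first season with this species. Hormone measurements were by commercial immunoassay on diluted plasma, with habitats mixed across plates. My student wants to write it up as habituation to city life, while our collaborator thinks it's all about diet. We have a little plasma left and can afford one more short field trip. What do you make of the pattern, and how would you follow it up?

I wouldn't interpret the matching corticosterone until the assay is validated for this species. Binding proteins and other plasma components can flatten real differences, and mixing habitats across plates doesn't prevent that.

Use the leftover plasma to make a pool per habitat. Check that serial dilutions parallel the standards, that spike recovery is roughly 80 to 120%, and that extracted and unextracted aliquots agree. If they fail, re-assay after extraction or use LC-MS/MS. Passing doesn't prove that the kit detects a real rise in your lizards, so use the restraint samples below as a positive control. If even forest animals show no clear rise, check by another method before reporting the null.

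If the assay passes, the pattern is quite plausible, since leukocyte ratios often reflect prolonged challenges that baseline corticosterone misses. Poorer food is my first guess, followed by parasites or infection, then heat and dehydration. Habituation concerns responses to repeated disturbance, which baseline samples cannot establish. Check also that your interval treats site as the replicate and accounts for sex, reproductive state and date.

On the trip, sample both habitats in one narrow window, favouring extra sites over extra animals. Bleed at under three minutes and after 30 minutes of standard restraint, recording body temperature and time of day. Collect faeces and survey prey. A smaller urban hormone rise would be consistent with habituation, while condition tracking food supply would support diet. Both could be true.

Before going, score your existing smears for blood parasites, which costs no plasma.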